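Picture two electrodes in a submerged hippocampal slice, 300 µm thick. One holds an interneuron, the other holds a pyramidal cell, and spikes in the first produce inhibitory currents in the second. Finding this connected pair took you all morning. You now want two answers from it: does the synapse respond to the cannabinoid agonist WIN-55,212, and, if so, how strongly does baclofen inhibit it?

You can get both answers, in that order, if you turn the WIN off early. Its reputation for never leaving comes from applications of ten minutes or more, which probably load the tissue with this greasy compound. Chase it with an antagonist and you have receptors full of antagonist. But your first question needs only a yes or a no, and partial suppression will supply that.

So run the bath at 10-12 ml/min and 32 °C, and collect five minutes of baseline. Give 1 µM WIN for two minutes, then stop, even if the current is still shrinking. A sensitive connection typically loses around 40%. Average those sweeps, failures included, and compare them with equal stretches of baseline.

Now wash with ordinary saline for about five minutes. When the response sits steadily in its original range, add baclofen. If it stays low, keep washing or give up the pair.

I should warn you that this recovery has little evidence behind it, so keep the timing and flow, and try it on a few pilot pairs.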